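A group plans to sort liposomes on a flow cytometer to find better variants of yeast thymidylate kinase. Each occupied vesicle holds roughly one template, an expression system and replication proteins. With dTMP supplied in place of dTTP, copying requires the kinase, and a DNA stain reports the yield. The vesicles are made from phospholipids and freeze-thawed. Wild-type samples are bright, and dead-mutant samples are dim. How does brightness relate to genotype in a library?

Brightness follows DNA yield, which follows available dTTP. Suppose a producer makes P units of nucleotide and loses a fraction L to a pool shared equally among all vesicles. If producers make up a fraction f of the vesicles, then:

Nonproducer supply = fLP

Producer supply = (1 − L)P + fLP

In the dead-mutant control, f is zero, so vesicles stay dim however leaky they are. In a library, brightness identifies producers well only if L is small. Neither nucleotide charge nor single-template loading ensures that.

Therefore, reduce L by tightening lipid packing with about 30 mol% cholesterol, scaling the phospholipids proportionally. Then test with f above zero. Encapsulate wild type and mutant separately, and incubate each alone and mixed 1:1 after the last thaw, with DNase outside. Measure each template's fold amplification by specific qPCR, since the stain cannot distinguish them. Extra mutant amplification in the mixture indicates cross-feeding.

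Replicate with and without cholesterol, because protection is partial and the optimum is unknown. Sort using the membrane with the best wild-type advantage and enough recoverable DNA.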